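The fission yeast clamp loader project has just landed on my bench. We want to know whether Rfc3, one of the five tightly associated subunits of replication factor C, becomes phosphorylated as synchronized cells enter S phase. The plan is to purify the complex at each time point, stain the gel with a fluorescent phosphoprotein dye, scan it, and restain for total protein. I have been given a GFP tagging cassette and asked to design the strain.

Which gene gets the cassette? My reflex is rfc3, but a tag on its end could interfere with the modification I am after. Using a dye and scanner does not help, because that loss would happen in the cell. A healthy strain with an assembled complex could still give me a falsely flat time course, and a tiny epitope would be no guarantee.

I will leave Rfc3 alone and try tagging Rfc1, which should run far above it. I need to verify that this bait recovers Rfc3 well through native washes. The small subunits are close in size, so I will test gel conditions and identify the resolved Rfc3 band by mass spectrometry. At each time, I will divide that band's phosphoprotein fluorescence by its total-protein fluorescence. A dark bait band would be inconclusive.

I am extrapolating from acetylation of one septin, so Rfc3 might tolerate a tag, and tagging Rfc1 could have effects too. If I later need tagged Rfc3, I will first check its ratio against the untagged subunit's.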